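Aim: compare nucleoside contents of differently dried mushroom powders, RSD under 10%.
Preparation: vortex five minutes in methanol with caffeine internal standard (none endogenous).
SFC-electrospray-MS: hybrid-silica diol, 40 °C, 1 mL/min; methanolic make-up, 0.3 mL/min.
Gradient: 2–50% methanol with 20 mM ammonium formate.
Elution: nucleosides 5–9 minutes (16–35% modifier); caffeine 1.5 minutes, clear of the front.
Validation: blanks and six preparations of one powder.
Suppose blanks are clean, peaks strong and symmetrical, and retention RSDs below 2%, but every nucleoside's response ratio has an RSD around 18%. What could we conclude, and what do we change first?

Clean blanks argue against carryover, strong symmetrical peaks against poor integration, and steady retention against gross trouble with the gradient. None of these establishes that extraction or ionisation is repeatable.

Why would every nucleoside scatter by the same amount? Something shared is likely, and every ratio has caffeine as its denominator. Caffeine emerges in mostly carbon dioxide, whereas the nucleosides reach the source with much more methanol and ammonium formate. Spray fluctuations at 1.5 minutes need not match those at 5–9 minutes, so dividing by caffeine could add noise to good measurements. The make-up flow reduces the risk of a solvent-starved spray, and separation from the front limits suppression by unretained material, but neither makes the two environments equivalent.

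Could the same 18% appear with perfectly steady caffeine? Yes. Five minutes in neat methanol may extract polar nucleosides incompletely and unevenly, while caffeine, already dissolved, never has to leave a particle. Uneven powder could also move all the analytes together. Even tight ratios would not have proved complete recovery.

So the method misses its precision target, but the ratios from six separate preparations cannot say whether the fault arises before or after injection. Replacing the standard would not cure extraction, and longer extraction would not cure the standard.

Fortunately, the existing files hold a more telling comparison. Before changing anything, I would examine the raw areas. If the nucleosides are well within 10% and caffeine scatters, the first change is to replace caffeine with isotopically labelled nucleosides eluting across the analyte window.

If the nucleoside areas themselves scatter, I would inject one extract six times. Similar scatter there would implicate the measurement, which caffeine is failing to correct, and again call for the labelled standards. Tight repeat injections would instead place the fault in preparation, and I would move to finely milled powder and a longer extraction in aqueous methanol. The first move is thus to look at numerator and denominator separately, which costs no instrument time.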